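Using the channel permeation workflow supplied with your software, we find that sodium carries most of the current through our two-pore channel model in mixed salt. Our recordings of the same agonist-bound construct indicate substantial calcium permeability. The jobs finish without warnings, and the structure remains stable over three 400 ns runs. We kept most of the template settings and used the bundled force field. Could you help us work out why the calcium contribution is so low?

The most likely cause is the calcium model. Standard fixed-charge parameters tend to overbind calcium to carboxylates, so it stalls while the job runs without complaint. Check which parameters the bundled force field uses, then plot each calcium ion's position along the pore. If ions sit at acidic residues for hundreds of nanoseconds, try the multisite calcium model developed for CHARMM36, or a compatible scaled-charge model.

If calcium rarely enters, suspect the conformation. In TPC2, selectivity depends on the agonist: TPC2-A1-N and NAADP favour calcium permeation, while PI(3,5)P2 favours sodium. Confirm that your structure represents the state you recorded, that the ligand stays bound, and that template restraints aren't holding the filter too narrow.

Also check the template's voltage (field times box height), its direction and the actual ion counts. Templates often use a strong field to speed up sampling, and where selectivity relies on calcium blocking sodium, even 200 mV can largely erase it in a simulation. Your pore may be less sensitive, so if the voltage is that high, repeat the current setup near 100 mV to find out. Neutralising counterions can also leave sodium in excess.

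For the next attempt, I would change the calcium model first and run three 500 ns repeats with 150 mM of each salt at about 100 mV, extending them until calcium crossings number a few dozen, which may take several microseconds in total.

Before launching, convert your measured permeability ratio into an expected calcium current fraction at the simulated concentrations and voltage, using the GHK current equation as a rough guide. Substantial calcium permeability can coexist with a mostly sodium current, so the discrepancy may be smaller than it looks.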